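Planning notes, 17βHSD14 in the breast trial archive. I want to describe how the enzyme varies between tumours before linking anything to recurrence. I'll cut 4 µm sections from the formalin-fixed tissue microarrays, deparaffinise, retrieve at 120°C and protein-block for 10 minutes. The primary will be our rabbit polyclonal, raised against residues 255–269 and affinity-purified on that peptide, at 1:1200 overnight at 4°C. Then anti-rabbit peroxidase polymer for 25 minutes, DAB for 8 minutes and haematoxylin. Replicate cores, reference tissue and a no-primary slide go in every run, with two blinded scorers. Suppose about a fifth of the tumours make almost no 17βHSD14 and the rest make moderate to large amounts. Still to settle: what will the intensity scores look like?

My first question is whether the brown signal will belong to 17βHSD14. An in-house polyclonal could recognise other proteins or stick to tissue, and the no-primary slide would not reveal either. To erase the low group, though, that binding would have to rival the specific signal in moderately expressing tumours. Assuming a stock of roughly 0.1 to 1 mg/mL, 1:1200 gives about 0.5 to 5 nM antibody. That favours high-affinity binding, while weak interactions with micromolar dissociation constants occupy under 1% of their sites and tend to wash away. Purification on the peptide also removes most unrelated antibodies. A shared epitope remains possible, but nothing here points to one, and known positive and negative cell pellets would be a sensible check.

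I also consider background from detection. The polymer avoids endogenous biotin, and retrieval at 120°C should destroy much of the endogenous peroxidase. Anything remaining would appear mainly in blood cells and on the no-primary slide, so it is unlikely to turn negative tumour cytoplasm moderately brown.

Then there is saturation. Overnight incubation gives the antibody ample time to penetrate 4 µm, and eight minutes of DAB is ordinary. Dense DAB deposits stop looking darker, so tumours differing severalfold at the top may share a score. However, almost no enzyme versus a moderate amount is probably a difference of roughly tenfold or more, and amplification cannot create much specific signal where there is hardly any antigen. I would expect some compression at the top with the low group preserved.

I therefore expect about a fifth of the tumours to score negative or weak, and about four fifths to show moderate to strong, mainly cytoplasmic staining. A few borderline cores will fall either way. The scores should describe the variation usefully as ordered categories, though they will not be proportional to enzyme concentration.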